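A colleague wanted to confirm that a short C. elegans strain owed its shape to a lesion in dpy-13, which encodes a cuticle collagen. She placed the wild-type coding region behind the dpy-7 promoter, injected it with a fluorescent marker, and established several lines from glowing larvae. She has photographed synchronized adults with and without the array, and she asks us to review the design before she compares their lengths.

The design is appropriate, and she should proceed. A collagen promoter becomes a concern when it is used to supply a signaling protein such as a Smad. In that setting, dpy-7 or rol-6 can leave animals short despite being active in the hypodermis, possibly because their output cycles with the molts. One would then start with elt-3 and try any failed construct alongside pharyngeal expression before dismissing the tissue. Experience with that problem varies among laboratories, so anyone expressing a Smad should compare the drivers directly.

Her gene, however, encodes a cuticle collagen, which is the kind of product this promoter normally supplies. She has no reason to reclone or to add pharyngeal constructs.

For each line, she should calculate the percentage gain as 100 × (mean carrier length / mean non-carrier length − 1), using animals that have all begun laying. Comparison with dpy-13 under its own promoter will show how complete any rescue is. A consistent gain across lines would support her assignment of the mutation.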